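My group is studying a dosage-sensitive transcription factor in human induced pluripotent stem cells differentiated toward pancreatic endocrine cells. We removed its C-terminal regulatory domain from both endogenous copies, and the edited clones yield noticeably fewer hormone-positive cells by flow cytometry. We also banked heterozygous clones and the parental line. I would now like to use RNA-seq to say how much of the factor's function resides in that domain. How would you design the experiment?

The standard design compares homozygous clones (Δ/Δ) with parental cells, but equal gene copies do not guarantee equal protein. Deleting a domain that restrains its own gene can double or triple expression. The additional weakened protein then covers some of the loss, so even your reduced yield may understate the domain's role.

Begin by making deletion-over-null clones (Δ/−), disrupting the intact allele in your heterozygotes. Make +/− and −/− clones in the same background, and differentiate everything together. Use conditional deletion if nulls cannot survive long enough.

Next, measure the factor by intracellular flow at a matched stage, with an antibody that binds outside the deletion. Convert geometric mean fluorescence to R = (mutant − null)/(wild type − null). Elevated transcript accompanying elevated protein would point to feedback.

Then make the central decision: the mutant with R closest to one becomes your primary comparison against parental cells. That will probably be Δ/− if homozygotes have at least twice the normal protein. With a small excess, a single copy may fall short, so add a comparison of Δ/− against +/−. With no change, keep your homozygotes.

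Score differentiation in both mutants regardless. Compensation is supported if Δ/− has less protein and a poorer yield while +/− stays near normal, although not every readout need respond. Should Δ/− still overexpress, say that its defect may remain an underestimate.

Finally, before quoting a fraction of the null effect, sort cells on markers independent of the factor and compare their global expression or chromatin profiles. An earlier arrest in nulls would enlarge the denominator. Report genes altered only in nulls separately, as either stage or retained function could explain them.

The support for this approach comes from one mouse factor, with the feedback mechanism unproven, so measure abundance for each allele you make.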